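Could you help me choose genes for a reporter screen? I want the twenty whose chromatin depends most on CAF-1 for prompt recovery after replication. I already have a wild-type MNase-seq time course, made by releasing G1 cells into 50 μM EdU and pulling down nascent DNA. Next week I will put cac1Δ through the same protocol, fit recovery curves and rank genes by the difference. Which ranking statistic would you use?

Change the labelling before choosing a statistic. In cac1Δ, that EdU exposure can switch on the checkpoint and seriously obstruct S phase. Your top genes might simply be those that struggling forks reached late, and extending the time course would leave the stress in place. The evidence is qualitative, but you can check budding cultures for DNA content and Rad53 phosphorylation with and without EdU.

1. Collect both strains afresh, since your existing wild-type series will not be a matched control. Grow them in ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate until their DNA is heavy throughout.
2. Give alpha factor for 90 minutes, then for another 60 in light medium. Release at 23°C without EdU.
3. Fix roughly every five minutes from 33 to 60, and at 80.
4. Fractionate purified MNase fragments in CsCl, and sequence the heavy-light and heavy-heavy DNA.
5. Verify that heavy-light coverage spreads from origins similarly in the two strains.

Then correlate each gene's replicated profile with its unreplicated profile, and rank by the mutant's shortfall at comparable DNA age. Exclude poorly covered genes, because enrichment will be about a third of what EdU gave you.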